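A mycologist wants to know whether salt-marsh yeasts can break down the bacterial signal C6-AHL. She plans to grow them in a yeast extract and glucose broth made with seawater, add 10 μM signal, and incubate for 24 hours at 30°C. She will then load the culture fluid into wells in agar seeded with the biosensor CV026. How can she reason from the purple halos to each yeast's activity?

The signal will spend a whole day in a seawater broth. Two such broths, R2A and casamino acids in 75% seawater, can erase the CV026 response without any cells. Whether her recipe does so is unknown.

Consider how a halo arises. Signal must survive the incubation, and the biosensor must grow and make pigment in the presence of the sample. A blank well therefore implicates the yeast only if the liquid alone permits both.

It follows that she should first incubate 10 μM C6-AHL in sterile broth and in phosphate-buffered saline (PBS) for 24 hours at 30°C, then compare replicate wells. This reveals interference without explaining it. A weak PBS halo calls for checking the stock, buffer and biosensor, then repeating.

Similarly strong halos let her use cultures directly, provided each run's broth control passes and samples stay below about pH 7.5.

If only PBS works, she should resuspend pelleted yeast in 0.5 mL of 1× PBS with 10 μM C6-AHL, shake overnight at 30°C, and score supernatants once the matching cell-free control gives a strong halo.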